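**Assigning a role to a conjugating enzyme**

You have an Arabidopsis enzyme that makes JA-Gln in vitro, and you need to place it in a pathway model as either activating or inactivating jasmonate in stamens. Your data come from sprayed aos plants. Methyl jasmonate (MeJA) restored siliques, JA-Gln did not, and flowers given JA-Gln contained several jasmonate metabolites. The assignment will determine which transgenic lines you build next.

Silique counts after spraying can be near zero for a fully active conjugate. JA-Ile itself hardly restores fertility this way, and free JA performs much worse than MeJA. Reasoning from sterility would thus label even JAR1, which makes the active hormone, an inactivating enzyme. Leave your enzyme unassigned for now.

The metabolites do not settle the matter. Whole flowers can accumulate about as much JA-Ile as wild type and still set nothing, presumably because it is missing from the anthers at the responsive stage.

1. **Test the assay.** Treat a minimum of six aos plants per group with daily sprays of vehicle (0.1% Tween-20), JA-Ile (500 µM) or MeJA (440 µM) for two weeks. Keep the MeJA group apart. If it fails, check plants and solutions.
2. **Get JA-Ile to work.** This step matters most. Dipping or going to 1 mM is unlikely to be enough. Consider introducing solution into unopened buds, or change the readout to COI1–JAZ binding with a panel of JAZ proteins. These are sensible but unproven remedies.
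3. **Repeat the comparison.** After JA-Ile rescues reproducibly, match its route, dose and timing for JA-Gln, and retain all three controls.
4. **Check for conversion.** Add aos gh3.10 jar1, because plain aos can rebuild JA-Ile from released JA. Confirm by LC-MS that the triple mutant makes none above the background in extraction blanks and untreated aos.
5. **Score twice.** Tabulate responders and siliques per plant, giving no weight to lone siliques that do not recur.
6. **Update the model.** Two failed conjugates justify no assignment. Success with JA-Ile alone fits inactivation, but also poorer JA-Gln delivery. JA-Gln rescue restricted to aos suggests a precursor. Triple-mutant rescue suggests activity independent of JA-Ile, possibly through another metabolite.

This advice has a narrow evidence base, and your formulation may do better, which step 1 will reveal. It applies to floral rescue, as other tissues respond to applied JA-Ile.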